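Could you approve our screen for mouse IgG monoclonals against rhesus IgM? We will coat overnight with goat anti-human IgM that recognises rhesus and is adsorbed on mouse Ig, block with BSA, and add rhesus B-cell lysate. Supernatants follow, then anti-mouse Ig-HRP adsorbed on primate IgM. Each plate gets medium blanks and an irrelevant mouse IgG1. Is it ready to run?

You are relying on an antiserum's ability to cross one species boundary while assuming that it stops at the next. Recognition of a conserved protein can extend a long way, and depletion trims it only where the depleting material contains enough of that protein. Anything else that gets caught is counted, provided the detector can see it.

Some of your hybridomas will make mouse IgM. In screens on human antigen, anti-human IgM serum can retain this despite adsorption on mouse Ig, probably because an IgG-rich adsorbent leaves antibodies to common μ epitopes. A strong well may then indicate IgM secretion and nothing more. The evidence is limited and lots differ, but I would suspect surplus hits with rhesus lysate too. Neither negative control contains mouse IgM, and adsorbing the conjugate does nothing to the coat.

Make two changes before starting. First, run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate, including uncoated, blocked wells. An IgM signal that needs the coat but no lysate indicates cross-capture. Second, add a parallel screen with protein G-HRP, which detects IgG and passes over mouse IgM. Order F(ab')2 capture antibody for it, or protein G will bind the goat coat itself, and check that rhesus lysate alone reads low. Keep your original detector for its better sensitivity, and isotype any wells that only it finds before discarding them.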